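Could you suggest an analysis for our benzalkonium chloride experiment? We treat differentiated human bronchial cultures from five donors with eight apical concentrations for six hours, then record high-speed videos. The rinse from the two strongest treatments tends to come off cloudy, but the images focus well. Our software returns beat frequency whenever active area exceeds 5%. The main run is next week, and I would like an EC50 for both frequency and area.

The cloudy rinse suggests that your strongest treatments may be stripping cells. Largely dead cultures can still clear your 5% threshold and return a believable frequency, because both numbers come from the same flickering pixels. Fitting them could understate toxicity, so settle survival first.

1. For each insert, save basolateral medium for lactate dehydrogenase (LDH), film, wash, measure resistance and run resazurin. Fix some for histology.
2. Compute viability as 100 × (sample − blank)/(vehicle − blank), matching donor and run.
3. Call an insert destroyed if viability is below 50% and high LDH, barrier collapse or cell loss agrees. That cutoff is unvalidated, so check it against pilot histology before locking it. Never exclude on resistance or LDH alone.
4. Remove destroyed inserts from both fits and report them as cytotoxic.
5. Keep survivors with low active area, but fit frequency only for visible beating above the noise floor.
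6. Repeat the fits at 30% and 70% cutoffs and without exclusions.

If few concentrations remain, give the highest no-effect and lowest effect concentrations instead of EC50s.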